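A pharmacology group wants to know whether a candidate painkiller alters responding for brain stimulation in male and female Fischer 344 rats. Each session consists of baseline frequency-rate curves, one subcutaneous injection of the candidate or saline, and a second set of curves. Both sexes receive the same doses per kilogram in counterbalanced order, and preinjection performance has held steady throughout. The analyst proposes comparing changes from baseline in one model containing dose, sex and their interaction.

The right comparison follows from what generates a change in responding. Response rate rises with frequency f approximately as

R(f) = Rmax / [1 + exp(−k(log f − log EF50))],

where Rmax is the plateau, EF50 gives half the plateau, and k sets steepness.

When an analgesic is tested against intraperitoneal lactic acid, a simple description of the plateau loss is

L = A(s, c) × [1 − P] + D(s, d).

Here A is the loss caused by acid concentration c in sex s, P is the fraction prevented, and D is the direct effect of drug dose d. Because P can shrink as the challenge grows, unequal A can masquerade as unequal analgesia.

That is a real concern in Fischer 344 rats, whose females reach a similar A at about 1.8% as males do at 5.4%, even with equal baselines. In females, 5.4% may almost extinguish responding, with a deficit persisting two weeks or more. Support is slim and laboratories differ, so anyone using acid should pilot each sex, match partial losses and verify recovery.

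These sessions, however, contain only drug or saline. Thus A = 0 and L = D(s, d). There is no irritant to calibrate, and any sex difference at equal doses is part of the answer being sought. The proposed analysis is appropriate.

1. Fit the sigmoid before and after every injection.
2. Confirm that baseline Rmax and EF50 stayed within 15% of their means for five sessions. The steady preinjection records already argue against carryover.
3. Calculate L = Rmax before − Rmax after, and S = log EF50 after − log EF50 before. Positive values represent depression, and negative values represent facilitation.
4. Model each outcome using dose, sex and their interaction, with rat as a random effect.
5. Report differences from saline with confidence intervals, interpreting them as the drug's own effects on responding.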